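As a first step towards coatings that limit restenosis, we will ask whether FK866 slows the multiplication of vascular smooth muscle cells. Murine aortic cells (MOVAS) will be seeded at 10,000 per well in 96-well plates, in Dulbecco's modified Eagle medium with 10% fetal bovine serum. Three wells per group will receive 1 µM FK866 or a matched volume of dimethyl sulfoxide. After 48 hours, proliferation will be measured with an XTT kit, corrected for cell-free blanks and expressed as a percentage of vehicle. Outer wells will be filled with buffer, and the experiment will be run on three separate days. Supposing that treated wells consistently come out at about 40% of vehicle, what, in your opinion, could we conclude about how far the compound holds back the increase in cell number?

Let's start with what turns the well orange. XTT is reduced, through an electron coupler, using NADH and NADPH supplied by the cells. Our signal is therefore roughly cell number multiplied by reducing activity per cell, and we can read it as a count only if that second term stays constant.

Now we put FK866 on the board. It inhibits NAMPT, the enzyme that recycles nicotinamide into NAD, and 1 µM is far above its usual low-nanomolar potency. DMEM supplies nicotinamide but no nicotinic acid, so the cells have little means of bypassing the block. NAD typically falls steeply within a day, while ATP, division and survival hold up for longer. At 48 hours, we could well have living cells that reduce very little dye.

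How large would that effect have to be? A 60% fall in activity per cell would explain our whole result with no difference in number, and that is quite plausible when we drain the very cofactor the assay uses. Growth may also slow, but 40% of the cells at normal activity and 80% at half activity give the same reading. Cell-free blanks cannot separate those cases.

We should also consider crowding. Starting from 10,000 cells, roughly two or three doublings could bring vehicle wells to confluence, letting treated wells catch up. That could shrink a real difference, so the errors need not even run in one direction.

We can conclude that FK866 lowers XTT reduction per well by about 60%, but we cannot say how far it holds back cell number, and XTT probably overstates the shortfall. To find out, we should seed roughly 2,000 to 3,000 cells and count stained nuclei at 0, 24, 48 and 72 hours, adding a dead-cell dye and an EdU pulse to distinguish death from arrest. ATP or resazurin assays would share the metabolic problem.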